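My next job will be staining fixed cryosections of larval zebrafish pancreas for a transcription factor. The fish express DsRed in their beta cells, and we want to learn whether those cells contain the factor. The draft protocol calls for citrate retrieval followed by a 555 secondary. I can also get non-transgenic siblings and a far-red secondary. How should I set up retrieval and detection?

The cells I care about start out red, and the draft would make my answer red too. I can't count on heat to clear that channel just because it quenches GFP. In fixed sections of zebrafish retina, DsRed can persist through citrate boiling and even borohydride bleaching. Reports from different labs are mixed, and mine is another tissue, so I'll treat this as a risk to test. If it does persist, I could call every beta cell positive on reporter light alone.

First I'll image unstained transgenic sections at the exposure I mean to use for the antibody. Then I'll give them 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, with non-transgenic sibling sections in the same jar, and image both at that exposure. Any change in age, line, fixation or heating means doing this again.

For the real run, my no-primary slide has to come from a DsRed fish, or it couldn't expose the problem.

I'll use 555 only if the treated islets fade to sibling level. Until I see that, the transcription factor goes in far-red.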